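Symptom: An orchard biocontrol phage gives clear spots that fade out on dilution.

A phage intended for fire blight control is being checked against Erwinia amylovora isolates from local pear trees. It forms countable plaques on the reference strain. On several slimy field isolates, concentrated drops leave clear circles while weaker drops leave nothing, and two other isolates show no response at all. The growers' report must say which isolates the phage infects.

The usual response is to replate and score anything without plaques as resistant, but replating preserves whatever bias agar introduces. Clearing can occur with or without multiplication, and a blank lawn can conceal a strain that supports the phage in broth. The evidence comes from Acinetobacter baumannii, and the capsule's role is unproven, so check your own isolates as follows.

1. Inoculate triplicate broths 1:100 and add phage to 10^4 PFU/ml, using Erwinia's normal medium and temperature.
2. Prepare controls containing only phage, only bacteria, and phage with the reference strain.
3. Incubate for three days, diluting a hundredfold into new broth each day.
4. Filter a sample from each day's culture and titre it on the reference strain, where progeny can be seen.

Leftover inoculum ends near 1 PFU/ml, too little for a spot to detect. Persistent high titres with clean controls therefore indicate replication. Confirm late or isolated positives using the original stock. Assess suppression separately, since unchanged turbidity cannot exclude infection and replication does not promise disease control.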